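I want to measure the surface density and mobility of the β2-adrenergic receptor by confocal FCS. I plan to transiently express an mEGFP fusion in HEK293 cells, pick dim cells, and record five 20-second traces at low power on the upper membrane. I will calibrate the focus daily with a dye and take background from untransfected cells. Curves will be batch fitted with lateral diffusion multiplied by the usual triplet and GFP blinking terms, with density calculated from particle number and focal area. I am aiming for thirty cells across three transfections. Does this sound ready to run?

Most of this is sound. Dim cells keep fluctuations large, mEGFP limits tag-driven clustering, and the upper membrane avoids contact with the glass. A receptor diffusing at around 0.1 µm²/s crosses the focus in roughly 100 ms, so each trace will be noisy, but five together should be adequate. Bleaching during that slow transit could inflate apparent mobility, although low power reduces the risk.

I am less sure about the fit, which treats everything faster than one lateral diffusion process as photophysics. Receptor rotation could contribute over tens of microseconds and be mislabeled as triplet, but that would do little harm, because it also multiplies the curve and is well separated from the transit time.

A second diffusing population would matter more. The focus extends well into the cytoplasm, where transiently expressing cells may hold receptor in the ER and vesicles, or cleaved GFP. Untransfected cells cannot report this signal. A resulting decay near a millisecond could be absorbed by a freely floating blinking term, giving a convincing fit with a biased particle number and diffusion time. I cannot tell how large this would be in your cells, but averaging thirty would not remove it.

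Use the first transfection to settle the model before batch fitting. Record a few cells at three powers, and compare one and two diffusion components with blinking restricted to tens to hundreds of microseconds. Choose a power at which the slow diffusion time has plateaued. If one component leaves flat residuals, run as planned. If a millisecond component persists regardless of power, keep it as a separate diffusion term and derive mobile surface density from the slow fraction, noting that this assumes similar brightness for both populations.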